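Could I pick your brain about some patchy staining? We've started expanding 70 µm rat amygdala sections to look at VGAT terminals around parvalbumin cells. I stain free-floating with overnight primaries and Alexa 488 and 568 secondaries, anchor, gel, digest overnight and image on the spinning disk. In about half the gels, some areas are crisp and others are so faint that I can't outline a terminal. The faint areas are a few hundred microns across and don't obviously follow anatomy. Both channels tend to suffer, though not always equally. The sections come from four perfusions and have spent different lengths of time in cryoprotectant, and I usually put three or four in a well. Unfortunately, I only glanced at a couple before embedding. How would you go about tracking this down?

My best bet is that sections are overlapping or sticking together during staining. That would give patches of this size that ignore anatomy and affect both channels.

The quickest test is to take adjacent sections from one brain and stain half singly and half crowded as usual. Tile every section at 10× before embedding, then again after digestion and expansion. When the patches appear tells you which cause to pursue:

1. If they appear before embedding and mainly in crowded wells, antibody access is the problem. Use one section per well in a 24-well plate, with 300 to 500 µl and enough rocking to keep it moving. For 70 µm sections, I would also use 0.3% Triton and give the primaries 48 to 72 hours at 4°C.
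2. If they appear only after digestion, suspect uneven anchoring or monomer infiltration. Anchor sections singly in fresh AcX at 0.1 mg/ml overnight, then keep them unfolded in gelling solution for 30 to 45 minutes at 4°C before polymerizing.
3. If even singly stained sections are patchy before embedding, suspect fixation or storage. Sort your existing gels by animal and storage time to look for clustering. Wash out cryoprotectant with at least three 15 minute washes, and set aside poorly perfused brains.
4. If they appear only at final imaging, the gel may not be flat. Take a deep stack through a faint patch to see whether the signal lies in another plane, then remove excess water and mount on poly-L-lysine glass.

You can do the sorting and the deep stack today. A patch that is bright on one tissue face and faint on the other would support overlap during incubation.

If good staining still fades despite fresh anchoring, try a shorter digestion, checking that the gel still expands without tearing. Keep the pre-embedding tile scan as routine, since it screens out bad sections and also gives you your expansion factor.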